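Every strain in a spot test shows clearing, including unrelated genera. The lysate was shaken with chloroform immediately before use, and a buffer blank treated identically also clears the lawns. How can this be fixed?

Chloroform carryover is almost certainly killing the lawns, since the blank clears them without any phage. Shaking just before use leaves droplets and dissolved solvent in the liquid you spot.

The simplest fix is to skip the chloroform, spin fresh lysate at about 10,000 × g for 10 minutes, and pass the supernatant through a 0.22 µm PES filter. To rescue the treated stock:

- Spin it for 5 to 10 minutes in a chloroform-resistant tube, such as polypropylene.
- Transfer the upper aqueous layer to a fresh tube, staying well clear of the interface and the chloroform at the bottom.
- Leave it loosely capped in a shallow layer in a fume hood for 30 to 60 minutes, or longer for large volumes, so that dissolved solvent can escape.
- Store it at 4 °C, and do not shake it with chloroform again before spotting.

On the next plate, spot 5 µl each of untreated buffer, a blank taken through the same cleanup, and tenfold lysate dilutions down to about one in 100 million. Include the known host, and let the spots dry before inverting the plates. The results should separate the possibilities:

- If both blanks leave the lawn intact, the problem is solved.
- If only the treated blank clears, solvent remains, so air the samples longer or switch to filtration.
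- If untreated buffer also clears, remake it, since it may contain detergent or disinfectant, or have been made up incorrectly.

If you need an answer today from the existing stock, set up the dilution series anyway, because solvent toxicity usually disappears within one or two tenfold steps.

Discard the earlier host range results, and score a strain as a host only when it gives individual plaques. Even with a clean blank, clearing confined to the strongest spots can come from lysis from without or bacteriocins. Retiter the rescued stock too, since chloroform inactivates lipid-containing and many filamentous phages.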